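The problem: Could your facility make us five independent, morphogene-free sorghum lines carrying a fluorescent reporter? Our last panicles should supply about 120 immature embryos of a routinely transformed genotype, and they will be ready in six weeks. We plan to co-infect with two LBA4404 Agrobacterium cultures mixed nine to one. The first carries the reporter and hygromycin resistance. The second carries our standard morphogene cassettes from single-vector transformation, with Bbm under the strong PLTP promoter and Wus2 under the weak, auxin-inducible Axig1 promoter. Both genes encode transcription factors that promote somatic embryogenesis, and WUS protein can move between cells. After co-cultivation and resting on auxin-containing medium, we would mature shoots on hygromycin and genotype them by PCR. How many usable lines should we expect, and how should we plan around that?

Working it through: The number you will record is the count of independent shoots that are PCR-positive for the reporter and negative for both morphogenes. Each needs a cell that integrates the reporter, avoids integrating the second T-DNA, and still forms an embryo. Your nine-to-one mixture helps with the first two steps, but what drives the third?

One possibility is brief expression from unintegrated morphogene T-DNA in the same cell. That can happen, but diluting the second culture makes it less common. Another is unaided embryogenesis, which your genotype may allow, although I would expect little without a proper callus phase. That leaves help from neighbouring cells.

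As far as I know, Bbm acts mainly in the cell that makes it, so its strong promoter does little for the neighbours. WUS can travel, but it comes from your weak promoter. Auxin in the resting medium should switch Axig1 on, so lack of induction is not my concern. The difficulty is that a dose suited to working alongside Bbm in one cell may be too small after spreading into others.

The cells best placed to regenerate on hygromycin are therefore those carrying both T-DNAs. You could get a respectable number of fluorescent shoots and then reject most at PCR. Breeding out the morphogenes could rescue some, but that costs a generation and fails where the insertions are linked.

As designed, I would budget for zero to two usable lines. That range is a judgement, though I am fairly confident that five is unlikely.

I would spend the six weeks building or obtaining a helper with Wus2 under the strong PLTP promoter and no Bbm. This should supply more of the mobile protein. Sustained high WUS also tends to prevent normal shoot development, which would work against cells that integrate the helper. Keep your ratio, selection and PCR, and give all 120 embryos the revised mixture, counting one line per embryo. Five lines then requires about four percent success, which I think is realistic, though we cannot promise it.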